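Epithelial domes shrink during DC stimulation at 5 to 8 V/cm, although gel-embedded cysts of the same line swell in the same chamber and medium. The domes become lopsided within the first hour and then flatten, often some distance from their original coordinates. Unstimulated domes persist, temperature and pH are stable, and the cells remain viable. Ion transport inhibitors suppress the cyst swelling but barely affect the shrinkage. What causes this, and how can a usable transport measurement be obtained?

The likeliest cause is electrotaxis of the monolayer. Fields of this strength drive collective migration in many epithelia, and a dome is a pressurized blister that depends on the attached cells around its rim. As those cells move, the dome distorts, shifts and probably loses fluid through strained junctions or beneath the sheet. Embedded cysts have no such rim and are held by gel. That explains the lopsidedness, displacement and inhibitor insensitivity, and means dome shrinkage gives neither the rate nor the direction of transport. With migration stalled, your domes may well swell too.

To confirm it, image every two to five minutes, tracking cells in the flat sheet against a mark on the substrate to exclude stage drift. Reverse the field while keeping any flow unchanged. Migration and dome asymmetry should reverse, allowing for a lag. If the sheet proves stationary, consider a field-induced junctional leak, and test for entry of apically applied fluorescent dextran into the domes compared with shams.

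To keep using domes, stall the sheet with the PI3K inhibitor LY294002. About 25 µM suits MDCK, while 50 µM reverses migration, so titrate on your own monolayers. Remove silicone stencils, which absorb it, preincubate for an hour and keep it in the perfusate. It may itself alter transport, so run field and sham with and without it, and trust direction more than rate. Analyze only domes whose surrounding cells move no more than in shams.

Drug-free options are adhesive islands a few hundred micrometers across and dense, mature cultures. Also try 1 to 3 V/cm, or reverse polarity every few minutes, checking on cysts that the transport response survives. Calculate volume from full stacks, since lopsided domes are not spherical caps.

The most direct usable measurement is already available in your cysts. Record 30 to 60 minutes of baseline, divide the initial rate of lumen volume change by luminal surface area, and subtract the sham. The inhibitor-sensitive part estimates transport-dependent fluid flux. Apical-in cysts report secretion, whereas domes report absorption, and the field may increase either. If absorption is your question, you can also use filter-grown monolayers in an Ussing chamber, bearing in mind that this measures ion transport with current directed across the sheet.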